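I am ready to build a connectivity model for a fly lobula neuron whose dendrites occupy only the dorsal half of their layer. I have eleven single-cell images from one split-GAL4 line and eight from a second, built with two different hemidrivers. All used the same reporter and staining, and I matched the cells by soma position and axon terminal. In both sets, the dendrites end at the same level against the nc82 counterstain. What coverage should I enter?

Enter the dorsal half, as measured. A partial arbor would be suspect if it came from a single line, since a driver can apparently shorten the neurons it labels in every brain you examine. Your two lines share neither hemidriver, and they give the same boundary in cells identified by other features. That already provides independent confirmation.

Divide each arbor's width by its layer's width, and use the mean and spread to set the model's input region. Report nineteen cells from two lines. You do not need a full-layer alternative.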